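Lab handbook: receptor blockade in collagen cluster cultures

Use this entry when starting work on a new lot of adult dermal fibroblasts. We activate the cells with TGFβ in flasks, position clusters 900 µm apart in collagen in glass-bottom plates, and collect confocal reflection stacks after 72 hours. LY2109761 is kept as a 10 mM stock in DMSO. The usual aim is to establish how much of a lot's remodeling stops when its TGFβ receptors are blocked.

Steps 2 and 3 matter most. More inhibitor can give less inhibition, and SMAD and viability checks will not warn you.

1. Set up activated clusters with and without TGFβ. Score the stack-averaged intensity in a fixed area free of cells. The difference defines your assay window, which activation markers cannot predict.

2. Measure remodeling at 0.25, 0.74, 2.2, 6.7 and 20 µM. Dose 90 minutes before TGFβ and bring all wells to 0.2% DMSO. The range is needed because suppression near 2 µM can vanish entirely at 20 µM, where the compound drives remodeling through MEK–ERK. If short of gels, use 2 and 5 µM. Do not default to 10 µM, as the reversal has no well-defined threshold.

3. Run inhibitor wells without TGFβ, always including the top dose. A signal above vehicle here means that the compound is stimulating the cells, which you could otherwise mistake for persistent activation.

4. Tabulate (T − D)/(T − C) by dose. T is the TGFβ signal, D is the signal with TGFβ and inhibitor, and C is the vehicle signal. Read the table before fitting, because IC50 software will smooth over a U shape.

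5. Check SMAD activity, death and the phospho-ERK to total ERK ratio. Record the smallest dose that shuts down SMAD and curbs remodeling while raising neither ERK activity nor death. ERK is included because it can separate doses that look identical on the other two checks.

6. When a high dose leaves remodeling intact, go down in concentration first. Afterward, try nontoxic PD0325901 with the high dose to test MEK dependence. It blocks TGFβ-driven remodeling too, so only steps 2 and 3 reveal the source.

7. Retitrate after changing cells, inhibitor or feeding schedule. The guide values have a narrow evidence base, and the suspected off-target remains unidentified. Switching to GW788388 is no shortcut, since it can also rebound.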